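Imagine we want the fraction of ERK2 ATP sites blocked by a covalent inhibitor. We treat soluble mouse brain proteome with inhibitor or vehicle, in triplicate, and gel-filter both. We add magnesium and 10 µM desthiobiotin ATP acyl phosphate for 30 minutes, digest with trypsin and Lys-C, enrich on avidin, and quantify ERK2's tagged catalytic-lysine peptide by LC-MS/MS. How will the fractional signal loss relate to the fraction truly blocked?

The probe binds the kinase much as ATP does, with magnesium coordinating its phosphates. This holds the reactive acyl group beside the catalytic lysine, which attacks it and keeps the desthiobiotin tag. A pocket occupied by a covalent inhibitor cannot bind the probe, and it stays blocked after gel filtration has removed free inhibitor and endogenous nucleotides.

We might wonder whether random collisions could tag ERK2 regardless of occupancy, leaving a signal that the inhibitor cannot remove. To matter, that route would have to rival binding-directed labelling at the particular lysine we measure. Free probe is only 10 µM, whereas bound probe gives that lysine an effective concentration orders of magnitude higher. The lysine also lies within the cleft, where the inhibitor further restricts access. Some surface lysines across the proteome will be tagged, but these yield different peptides, which LC-MS/MS distinguishes from ours. Collisional labelling should therefore contribute very little.

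We do not need to label every free site. Both samples receive the same probe concentration for the same time, so the same proportion of their unblocked sites is tagged, and that factor cancels in the ratio, as does peptide recovery.

The fractional signal loss will thus approximately equal the fraction blocked. With equal protein input, we calculate it as one minus the inhibitor-to-vehicle signal ratio. A peptide signal at 20% of vehicle means about 80% of sites are blocked, with the triplicates giving our precision.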